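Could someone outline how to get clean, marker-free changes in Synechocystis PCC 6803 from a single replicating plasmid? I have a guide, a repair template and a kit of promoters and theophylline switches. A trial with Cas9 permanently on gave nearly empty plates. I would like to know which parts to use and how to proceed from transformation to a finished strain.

The usual response is to turn Cas9 down as far as possible. That can restore colonies while leaving too little induced nuclease to edit a cell's twenty or so genome copies. PconII constructs are reported to have this weakness. Nor does low output guarantee a good off state, as riboswitch C is feeble and leaky. Combine strong transcription with a switch that closes well.

1. Build the cassette as Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9. Copy the leader along with the promoter, because either could account for the benefit. You can omit LacI and IPTG.
2. Insert your guide and a template with about 350 bp of homology per side.
3. Include LVA-tagged MazF under PnrsB, which responds to the cell's own nickel regulators. The tag curbs premature toxicity. An RSF1010 vector tends to stay even after antibiotics are withdrawn.
4. Transform without inducer, including a control with no Cas9 expression.
5. Bring three fresh colonies individually to an OD730 of 0.2. Spot fivefold dilutions on plates with and without 0.25 mM theophylline. A doubled dose kills more without editing better.
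6. Wait 10–14 days, then check green, unbleached colonies for absence of the original allele. Give mixed colonies another passage on inducer.
7. Move edited clones to nickel and verify curing. Expect around half to lose the vector, with wide variation.

Success means many initial transformants, extensive death upon induction and edited survivors. Poor transformation suggests leak, whereas high survival suggests weak cutting or escape mutations. Try another guide first. If you cannot move it, temper an overactive guide with LVA-tagged Cas9, or support a weak one with E* and Ptrc weakened by the BBa_J23104 −10 box.

Only a few loci back this advice, so compare constructs at yours by multiplying the surviving fraction by the proportion of survivors edited.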